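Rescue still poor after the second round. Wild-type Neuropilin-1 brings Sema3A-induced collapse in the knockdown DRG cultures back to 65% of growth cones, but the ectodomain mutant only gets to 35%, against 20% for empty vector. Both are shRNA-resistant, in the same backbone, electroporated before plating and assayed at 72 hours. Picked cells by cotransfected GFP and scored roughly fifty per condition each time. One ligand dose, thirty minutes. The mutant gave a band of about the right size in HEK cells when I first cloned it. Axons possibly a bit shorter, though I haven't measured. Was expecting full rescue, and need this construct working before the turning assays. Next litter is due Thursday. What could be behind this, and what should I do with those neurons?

My best bet is that too little mutant reaches the growth cone surface. Ectodomain changes often cause misfolding and ER retention, and a HEK band only shows that the protein is made. Otherwise, it may arrive but bind Sema3A poorly (especially if you altered a1/a2 or b1), or couple poorly to plexin. The wild-type rescue says the assay works.

Use Thursday's neurons to separate these. Stain live, unpermeabilized cultures from all three conditions with an antibody to an extracellular tag or an epitope the mutant retains, and permeabilize sister coverslips for total protein. On the rest, test your usual Sema3A dose, threefold and tenfold higher, and no ligand. Score blind and measure axon lengths in the same images. Before then, compare surface staining and AP-Sema3A binding in HEK or COS cells.

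Protein confined to the soma points to trafficking, so make a more conservative mutation, as extra DNA rarely helps. If total protein is low, try more plasmid. Normal surface levels with weak binding and rescue at higher doses suggest reduced affinity, while normal binding with a low plateau suggests defective coupling. Either means moving the mutation if you need normal signaling.

Hold the turning assays until it matches wild type at comparable surface levels, since shallow gradients are likely to expose a partial defect.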